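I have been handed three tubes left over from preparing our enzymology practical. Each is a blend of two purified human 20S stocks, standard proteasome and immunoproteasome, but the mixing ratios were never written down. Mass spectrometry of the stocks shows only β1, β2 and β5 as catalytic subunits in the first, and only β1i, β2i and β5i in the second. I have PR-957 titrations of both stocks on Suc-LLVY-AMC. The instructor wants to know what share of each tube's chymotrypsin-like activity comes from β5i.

Can I calibrate on immunoproteasome? That undercounts β5i when a sample contains β1–β2–β5i particles, as liver can, because they need more PR-957 and their surviving activity looks like β5. These tubes hold only two verified stocks, though, and assembled particles do not swap catalytic subunits on mixing. The usual approach is right.

I will take the lowest dose that fully blocks the immunoproteasome stock while sparing the standard stock, matching enzyme concentration and pre-incubation. For each tube, I will report 1 − treated rate/vehicle rate as the β5i share of activity.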